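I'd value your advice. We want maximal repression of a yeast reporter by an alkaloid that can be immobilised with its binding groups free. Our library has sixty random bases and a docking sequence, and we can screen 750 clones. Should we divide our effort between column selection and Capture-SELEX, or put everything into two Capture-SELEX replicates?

Replicates would send everything through the same filter, and a filter with sequence preferences repeats its omissions. In plant transcript cloning, one primer can make a minor form dominate every repeat reaction, while another primer reverses the picture.

Your filter is the capture oligonucleotide. Aptamers whose folds sequester the docking sequence fail to attach, and can include the strongest regulator, though nobody knows how often. Both replicates could agree on second best.

So divide the library. Run about seven capture rounds and ten column rounds, keeping the arms apart. Screen roughly 100 clones per pool, and when capture hits start recurring, give the remaining places to late column pools. Even if these seem inactive overall, look for the rare strong clone and confirm it by retransformation.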